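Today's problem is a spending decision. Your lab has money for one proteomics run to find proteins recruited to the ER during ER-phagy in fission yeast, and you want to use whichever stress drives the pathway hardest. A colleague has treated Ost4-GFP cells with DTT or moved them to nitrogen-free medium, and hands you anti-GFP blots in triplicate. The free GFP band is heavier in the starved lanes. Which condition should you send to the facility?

You can't choose yet. Free GFP appears only after the ER reaches the vacuole and proteases cut the reporter, and DTT can inhibit that cutting. Delivered protein then stays in the full-length band, where you score it as undelivered. The error may be large enough to send your money to the weaker inducer. A second reporter, a loading control or an autophagy-null strain won't reveal it, because you would still be measuring cleavage.

So count cargo before it meets a protease. Take *fsc1Δ* cells, whose autophagosomes fail to fuse with the vacuole, and divide them among untreated, 10 mM DTT and nitrogen-free cultures. At 12 hours, fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. Look for double rings, which are autophagosomes enclosing a ring of membrane. Score more than 50 cells per condition, chosen by one rule, and report double rings per cell. Total autophagosomes would include bulk autophagy.

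You're inferring ER from appearance, so repeat this with *yep1* also deleted. Labs disagree about how selective that deletion is. Losing double rings supports specificity only if ordinary autophagosomes survive under the same treatment.

Next, image identically treated, fusion-competent cells carrying your reporter and Cpy1-mCherry. Divide vacuolar GFP by whole-cell GFP, both corrected for background, and subtract the untreated value. This delivery estimate is unvalidated and sensitive to pH.

Choose your proteomics condition by capture and delivery. Report the blots separately, with an autophagy-null control, as evidence of processing. If DTT wins under the microscope but loses on the blot, suspect impaired degradation. Evidence for such reversals is thin and their cause unproven, so test the dose and time you will actually submit.

In budding yeast, you would decide by imaging delivery alone, since DTT sends ER into that organism's vacuole without autophagosomes.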